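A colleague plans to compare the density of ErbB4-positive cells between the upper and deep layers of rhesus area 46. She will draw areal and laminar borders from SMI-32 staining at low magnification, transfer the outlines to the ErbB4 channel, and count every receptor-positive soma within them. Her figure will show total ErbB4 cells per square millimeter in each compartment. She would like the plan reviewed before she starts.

The plan is sound. SMI-32 does label dendrites of some large multipolar ErbB4 cells in area 46, which matters when sparse overlap is offered as evidence of pyramidal expression. Such a claim needs confocal shape and an independent marker behind it. Here, however, SMI-32 supplies only the borders. Those rest on the overall staining pattern, whatever the identity of a few cells, and her totals assign no cell type. She should draw the borders with the ErbB4 channel hidden, divide each count by its compartment's area, and proceed without additional markers.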